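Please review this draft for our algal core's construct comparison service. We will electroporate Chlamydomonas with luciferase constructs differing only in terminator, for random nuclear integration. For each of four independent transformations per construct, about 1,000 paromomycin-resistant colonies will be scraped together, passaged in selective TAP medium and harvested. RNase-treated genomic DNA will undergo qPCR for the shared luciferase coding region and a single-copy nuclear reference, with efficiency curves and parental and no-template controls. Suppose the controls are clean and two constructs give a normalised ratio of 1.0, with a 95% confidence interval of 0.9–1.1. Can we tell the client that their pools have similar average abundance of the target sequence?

What we are counting is amplifiable copies of a short luciferase sequence per copy of a nuclear reference, averaged over the harvested cells. We need to see whether a ratio of 1.0 between constructs could conceal a real difference in that quantity.

Leftover electroporation DNA would amplify just like integrated DNA, but growth into colonies followed by liquid passage should have degraded it or diluted it to a negligible level. Transcripts will not contribute, since we use RNase and no reverse transcription. Clean parental and no-template controls argue against off-target amplification and reagent contamination. The amplicon is identical in both constructs, the efficiency curves cover amplification bias, and the reference corrects for DNA input.

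Then we have the biology. Chlamydomonas often integrates truncated or rearranged cassettes, so a fragment containing the amplicon counts the same as a working gene, as does a silenced copy. Some resistant colonies may lack luciferase altogether while others carry several copies. These possibilities would matter if we claimed equal numbers of intact cassettes or expressing cells, but all are correctly included in the average abundance of the target sequence. Unequal growth during passage could shift the clone mixture, yet we are describing the pools as harvested. With about 1,000 founders per pool and four independent transformations per construct, a chance match driven by a few unusual clones is also implausible.

Finally, we look at precision. An interval of 0.9–1.1 across those transformations limits the plausible difference to about 10% either way, which is positive evidence of similarity.

We run little risk of misleading the client with the statement as worded. We can go ahead and report that the pools have similar average abundance of the luciferase target sequence per nuclear genome, quoting the ratio and its interval.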